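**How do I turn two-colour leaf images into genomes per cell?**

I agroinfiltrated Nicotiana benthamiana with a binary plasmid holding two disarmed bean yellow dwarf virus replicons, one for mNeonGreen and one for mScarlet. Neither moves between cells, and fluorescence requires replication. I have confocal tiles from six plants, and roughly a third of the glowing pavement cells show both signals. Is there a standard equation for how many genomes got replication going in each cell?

**Best answer**

There is, but you need to know how the other two thirds divide between the colours. For each plant, let G be the number of cells that are only green, R only red, and B both.

Among red-positive cells, the proportion without green is R/(R + B). If founders are independent and Poisson-distributed, this equals exp(−λg), so λg = ln(1 + B/R). By symmetry, λr = ln(1 + B/G). Add them for the mean founder number λ, and quote λg/λ alongside it as the green share.

You may see people put your one third straight into 4 artanh(f). That gives the smallest λ compatible with it, because an even colour split produces the most doubles. Although your plasmid delivers both replicons together, one may supply only a third of the founders or far fewer, and the shortcut can come out as much as about 50% low. The reason for such skew is unsettled, so measure it in your own plants.

Bootstrap by plant for an interval, and score more tiles if either single-colour class is nearly empty.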